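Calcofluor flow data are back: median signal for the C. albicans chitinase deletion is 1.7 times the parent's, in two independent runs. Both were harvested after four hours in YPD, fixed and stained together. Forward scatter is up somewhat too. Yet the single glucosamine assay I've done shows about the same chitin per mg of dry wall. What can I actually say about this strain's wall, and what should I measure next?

You can say that the deletion binds more calcofluor per event, but not yet that its wall is richer in chitin. My best bet is that each event contains more wall. Chitinase mutants, especially cht3 nulls in YPD broth, tend to keep mothers and daughters attached, and the cytometer reads a pair or chain as one particle. That fits the higher forward scatter and the unchanged chitin per mg, although one assay can't exclude a modest difference.

Larger individual cells, extra chitin confined to septa or better dye binding to an altered wall could also contribute. Log phase cht3 cells can bind somewhat more calcofluor without containing more chitin, so part of the shift may be real. I'd separate these in the following order:

1. Image the stained samples. Count cells per particle for about 200 particles per strain, and measure cell diameters. An average of about 1.7 times as many cells per particle would account for the whole shift.
2. Reanalyse your existing files. Gate on pulse width or area against height, then compare calcofluor within narrow, matched scatter windows. If the gap collapses, size or attachment is the likely cause, though heavy gating can select unrepresentative cells. Don't simply divide by forward scatter, which isn't proportional to wall area.
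3. Quantify lateral wall and septal fluorescence separately, at identical, unsaturated exposures. Brighter necks alone suggest retained septal chitin, whereas brighter lateral walls suggest a general change.
4. Bring the glucosamine assay up to three independent cultures, harvested at four hours and split for flow. Record cell number and wall mass, because a thicker wall of the same composition gives more chitin per cell but the same per mg. Parent treated with a sublethal dose of caspofungin makes a useful high chitin control.

If you repeat the flow, sonicate briefly, confirm separation under the microscope, and stain equal biomass with excess dye. Should the chains persist, rely on imaging. For a cht3 null, you can also try preventing them: grow both strains on Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar) at 30°C for 24 hours, restreak for 14 hours, harvest straight into PBS and check separation. The wall may change too, so losing the shift on plates wouldn't prove that clumping caused it in broth.

If lateral walls are brighter but the chemistry stays flat, use electron microscopy for thickness and a chitin binding probe for exposure. Include an add-back strain before attributing any difference to the gene.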